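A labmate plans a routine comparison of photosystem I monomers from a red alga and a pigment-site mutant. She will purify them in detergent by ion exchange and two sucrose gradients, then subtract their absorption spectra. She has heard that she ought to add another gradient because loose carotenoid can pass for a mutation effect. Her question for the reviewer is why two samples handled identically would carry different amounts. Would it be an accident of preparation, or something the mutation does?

Why the amounts differ is unknown. Chance carryover and a real strain difference are both possible. How the pigment gets there is simpler: carotenoids are hydrophobic and can travel with detergent-solubilized complexes.

The effect itself is established in dodecyl maltoside trimers from Synechocystis PCC 6803 wild type and Red_a. Unequal loose carotenoid can survive ion exchange and two gradients, and a wild-type surplus produces a dip at 350–520 nm with no structural carotenoid lost. One more gradient largely removes the dip and leaves the red chlorophyll difference nearly unchanged. Algal monomers are untested, so she should regard it as an open possibility.

Her plan falls short because neither a spectrum nor a solvent extract distinguishes loose from integral pigment. The gradient does so whichever explanation holds. She should add these steps, starting from the cyanobacterial conditions.

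1. Scan both samples at room temperature, at an optical density of 0.8 at 680 nm, in 30 mM Tricine-NaOH pH 8, 15 mM NaCl, 0.05% dodecyl maltoside.
2. Dilute each stock to half strength with the same buffer containing 75 mM NaCl instead.
3. Spin both through 10–30% sucrose in that higher-salt buffer at 242,832 × g for 12 hours.
4. Recover the monomer bands and repeat the scans.
5. Normalize each spectrum to its 550–750 nm area and multiply by that complex's own chlorophyll count.
6. Subtract wild type from mutant at each stage and overlay the curves, keeping the earlier one because a real difference in the loose pool would be washed away too.

The red difference should stay put, and a change there would mean looking for damage or free chlorophyll. With the red steady, she should record a vanishing carotenoid feature as loose pigment, and take only a persistent one on to pigment analysis and independent preparations as a candidate effect on the integral pigments.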